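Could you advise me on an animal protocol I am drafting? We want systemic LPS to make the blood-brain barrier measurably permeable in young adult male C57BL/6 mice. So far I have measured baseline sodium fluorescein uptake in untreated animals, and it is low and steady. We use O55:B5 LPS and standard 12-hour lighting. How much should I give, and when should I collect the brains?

Plan on two intraperitoneal injections of 2 mg/kg, a day apart. Searching for the right single dose may get you nowhere, because 3 mg/kg hardly raises fluorescein entry and 5 mg/kg brings deaths along with leak. Repeating the lower amount can give dependable leak with almost no losses.

Give each injection one hour after lights-off, under red light, calculating both from the first day's weight. Treat controls with vehicle at the same hours, and follow weights and humane endpoints.

Twenty-four hours after the second injection, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Wait 45 minutes, anesthetize, take serum and perfuse with cold heparinized PBS. Run your assay and report dye per gram of brain divided by dye per microliter of serum.

Write a small pilot into the protocol to verify survival and a clear increase over vehicle. This schedule has limited support, and findings elsewhere are mixed. Should the pilot disappoint, inspect the room lighting, injection times and LPS thaw history before requesting a higher dose.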